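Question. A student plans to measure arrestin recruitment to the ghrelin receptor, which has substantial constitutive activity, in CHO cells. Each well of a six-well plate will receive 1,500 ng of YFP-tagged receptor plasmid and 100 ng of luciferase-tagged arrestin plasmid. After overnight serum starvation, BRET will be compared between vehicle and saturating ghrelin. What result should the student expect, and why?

Model answer. One member of an interacting pair is supplied in great surplus. Copies made far beyond their usual numbers tend to generate background, which narrows the gap between test and control. RNA imaging with fluorescent Cas9 offers an example: strongly expressed protein can give background and no visible labelling, probably because there is too little guide RNA to load it.

Here the surplus is receptor and the scarce partner is arrestin. A fraction of the receptors is active without ghrelin, and a fraction of a very large pool may engage most of the arrestin. The student should therefore suspect a high baseline and a small rise, which would understate ghrelin's efficacy. This happens with the receptor P2Y1 in HEK293T cells, where the agonist response can vanish, but it needs testing for this receptor in CHO cells.

The test is to lower receptor expression over about three orders of magnitude. Keep arrestin at 100 ng, try receptor DNA from 1,000 ng down to 1 ng in roughly threefold steps, and balance with empty vector. Measure vehicle, ghrelin and an inverse agonist at every step. If receptor excess is responsible, dilution should lower the baseline, shrink the inverse agonist's effect and uncover ghrelin's. Use the dose with the largest reproducible ghrelin response.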